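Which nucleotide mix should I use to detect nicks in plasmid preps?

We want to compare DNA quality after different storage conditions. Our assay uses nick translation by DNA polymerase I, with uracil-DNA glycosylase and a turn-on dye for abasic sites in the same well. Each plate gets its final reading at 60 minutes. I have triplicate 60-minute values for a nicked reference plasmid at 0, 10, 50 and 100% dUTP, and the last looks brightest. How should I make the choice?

Subtract the dUTP-free control from your 60-minute values and take the brightest condition, which from your description is 100%. An early winner can mislead when it is carried into a rolling circle incubation lasting many hours, because fractions under roughly 2% can come from behind. You are running an hour of nick translation, with limited synthesis, and your comparison already covers the whole assay. Abundant uracil gives you more labeling sites in that window, so go ahead with full dUTP for the stored samples.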